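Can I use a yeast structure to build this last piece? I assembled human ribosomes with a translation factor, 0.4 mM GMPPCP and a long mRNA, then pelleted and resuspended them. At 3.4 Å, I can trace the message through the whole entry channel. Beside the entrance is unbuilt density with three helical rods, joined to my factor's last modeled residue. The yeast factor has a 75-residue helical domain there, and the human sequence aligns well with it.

Best answer: Most people would start by docking the yeast domain, and you should too. A nucleotide left over from assembly becomes the first candidate when an isolated, nucleotide-sized blob sits in an emptied RNA-binding site, even after heavy dilution. Your message fills the channel, so that vacancy does not exist, and a 0.5 kDa nucleotide could not explain three connected helices anyway. Place the domain as a rigid body, substitute the human sequence and build the linker. Then refine against one half-map and validate against the other.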